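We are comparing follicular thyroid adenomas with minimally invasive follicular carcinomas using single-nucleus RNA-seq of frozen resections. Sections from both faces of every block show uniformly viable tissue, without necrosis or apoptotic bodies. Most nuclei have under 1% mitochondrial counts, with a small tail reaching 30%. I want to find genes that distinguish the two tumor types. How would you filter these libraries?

Use the ordinary cutoff of about 5% mitochondrial counts. A permissive ceiling matters when a tumor was dying inside the patient, because mitochondria-rich profiles may then hold much of its malignant population. Your flanking sections show viable tissue throughout, so that small tail most likely reflects cytoplasmic carryover or handling damage. Correct ambient RNA, remove doublets, and begin with floors of 500 UMIs and 300 genes, adjusted to each library. Apply the mitochondrial cutoff, note the losses per sample, and proceed to clustering and your expression comparison.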